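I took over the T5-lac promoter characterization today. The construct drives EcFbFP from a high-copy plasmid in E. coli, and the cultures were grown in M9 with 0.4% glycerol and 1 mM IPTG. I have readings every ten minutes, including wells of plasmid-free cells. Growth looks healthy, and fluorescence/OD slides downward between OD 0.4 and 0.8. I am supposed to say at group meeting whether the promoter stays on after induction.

I can't answer from this plate alone. Strong expression on minimal glycerol is just where EcFbFP can dwindle with the promoter unchanged. Some protein gets degraded, and perhaps flavin supply lags too, though that part is conjecture. Healthy growth doesn't rule it out.

What I need most is a comparison with other reporters. I'll swap in iLOV as the replacement and YFP as the reference, keeping promoter, backbone, and strain fixed. All three constructs go into the same aerated medium at 0.01, 0.1, 1, and 10 mM IPTG.

I'll excite the flavin proteins at 450 nm, read at 495 nm, and subtract the plasmid-free fluorescence/OD to get c. Where ln(OD) is straight, its slope gives μ, the slope of ln(c) gives s, and net production is c(μ + s).

If only EcFbFP falls, I'll blame the reporter and continue with iLOV. Westerns on equal biomass at three exponential time points would help distinguish less protein from dark protein. I'll say that the promoter weakens only if YFP falls as well.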